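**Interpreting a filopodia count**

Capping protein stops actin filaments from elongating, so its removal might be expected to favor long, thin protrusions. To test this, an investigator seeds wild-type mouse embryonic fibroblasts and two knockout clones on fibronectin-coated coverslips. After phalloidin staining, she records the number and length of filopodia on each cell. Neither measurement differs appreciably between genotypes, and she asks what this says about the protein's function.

Equal counts can result from the coating itself. Fibronectin encourages these knockouts to assemble excess stress fibers and focal adhesions, and can conceal filopodia that appear when attachment is weaker. Adhesiveness must therefore be varied before a negative is accepted. Grow all three lines sparsely on untreated glass, poly-L-lysine and fibronectin, with equal serum, and fix them gently. On each surface, subtract the wild-type count from the knockout count. A surplus found only on the weaker surfaces points to masking, provided movies show that the projections actively extend. Always state the substrate with the result.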